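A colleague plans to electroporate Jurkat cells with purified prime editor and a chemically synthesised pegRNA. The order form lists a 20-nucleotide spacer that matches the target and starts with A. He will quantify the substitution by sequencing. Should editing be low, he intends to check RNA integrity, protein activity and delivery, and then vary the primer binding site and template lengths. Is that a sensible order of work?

A mismatched G added to a spacer for U6 transcription lowers editing severalfold at some targets when prime editors arrive in virus-like particles. That is a reason to inspect the 5′ end of a guide expressed for packaging. His guide, however, is made chemically. No promoter is involved, and the order specifies 20 matched bases with nothing in front, so there is no extra G to blame or remove. His checks address the ordinary causes of weak editing. He should order the RNA as written and troubleshoot as planned.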